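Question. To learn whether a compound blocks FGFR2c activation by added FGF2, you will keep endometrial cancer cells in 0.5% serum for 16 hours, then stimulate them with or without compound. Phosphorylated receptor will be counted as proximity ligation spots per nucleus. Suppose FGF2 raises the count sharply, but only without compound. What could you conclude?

Model answer. Unequal cell numbers would not explain this, since counts are per nucleus.

The cells are deprived just before measurement, however, and preparation can shift a living cell's baseline. Merely sealing a pipette onto a cultured neuron makes some neighbours more excitable for minutes. Here, starvation might lower the cells' own FGF2 and hide self-stimulation. Laboratories differ on this, so anyone seeking such a loop should check ligand and signal in both 10% and 0.5% serum.

That error requires a conclusion about the cells' own ligand. This question concerns ligand from a bottle, and the response to it is intact in the supposed result. Keep the starvation, and conclude that the compound blocks activation by added FGF2 under these conditions.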